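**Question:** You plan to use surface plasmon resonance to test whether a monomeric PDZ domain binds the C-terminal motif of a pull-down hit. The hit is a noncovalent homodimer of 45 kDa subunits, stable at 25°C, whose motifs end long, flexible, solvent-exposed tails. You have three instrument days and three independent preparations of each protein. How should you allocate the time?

**Model answer:** The target is an assembly, and assembly can hide a site and make a real partner look inactive. A homodimer can thus be negative in both orientations, probably because the bait needs the face between its subunits. That possibility would require time for splitting the immobilized dimer with acid, confirming that its signal halves, and retesting.

However, it requires a site that pairing can bury. These motifs project into solution, so the intact dimer already displays the site in question.

Give each day to one independent pair of preparations. Run the intact proteins in both orientations, from about 0.05 to 25 µM, with the usual reference surface and buffer blanks, and judge the interaction by reproducible, specific, concentration-dependent binding.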